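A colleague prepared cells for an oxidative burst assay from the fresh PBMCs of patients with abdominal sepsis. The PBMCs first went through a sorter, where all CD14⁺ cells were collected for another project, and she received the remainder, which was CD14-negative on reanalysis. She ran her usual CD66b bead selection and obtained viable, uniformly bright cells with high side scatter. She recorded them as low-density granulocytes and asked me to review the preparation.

Her label is sound, and the assay can go ahead. CD66b purity can mislead when beads are applied to whole PBMCs from septic patients, because CD14⁺ monocytic cells carrying a little CD66b may be captured and counted with the granulocytes. Here, the CD14⁺ cells had been removed before the beads were added, and reanalysis had confirmed it. That leaves no such population to inflate her figure, and the bright staining and high scatter fit granulocytes. I approved the record as written, with no further separation.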